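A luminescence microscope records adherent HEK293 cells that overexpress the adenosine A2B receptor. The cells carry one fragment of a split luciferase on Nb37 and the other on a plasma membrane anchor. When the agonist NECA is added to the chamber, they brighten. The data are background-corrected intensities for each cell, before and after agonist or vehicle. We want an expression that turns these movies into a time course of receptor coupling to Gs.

Nb37 recruitment reflects Gq/11 activation as well as Gs activation, and A2B activates both. A camera collects the combined light just as a plate reader does.

Divide each cell's intensity, L, by its mean baseline, L₀, to remove differences in brightness. Then remove drift:

ΔLum = mean(L/L₀, agonist) − mean(L/L₀, vehicle).

If the contributions add, ΔLum(t) = S(t) + Q(t), where S depends on Gs and Q on Gq/11. Both require agonist, so Q survives vehicle subtraction. Two unknowns demand a second measurement.

Pretreat matched chambers for 30 minutes at 37°C with either 1 µM YM-254890, which inhibits Gq/11, or 0.1% DMSO. Maintain these throughout imaging, including in any perfusate, and record agonist and vehicle under each. With Q blocked:

S(t) ≈ ΔLum(inhibitor)

Q(t) ≈ ΔLum(DMSO) − ΔLum(inhibitor).

S is the time course we wanted. Plot both before integrating, because Q is fast and brief at the plasma membrane and distorts early frames most. Crosstalk could make the additivity inexact. To test the assignment, check that the inhibitor leaves no response in Gαs/Gαolf double-knockout cells.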